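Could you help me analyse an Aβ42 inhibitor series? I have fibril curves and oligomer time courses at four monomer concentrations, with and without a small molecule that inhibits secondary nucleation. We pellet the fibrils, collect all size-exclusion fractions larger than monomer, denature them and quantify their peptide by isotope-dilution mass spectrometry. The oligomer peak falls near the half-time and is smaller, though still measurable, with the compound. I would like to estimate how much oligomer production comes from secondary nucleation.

You can use the standard kinetic analysis. Inhibition becomes misleading when oligomers are detected through an activity, such as membrane permeabilisation, because an inhibitor can silence oligomers that still form. You measure the amount of peptide after denaturation, so an oligomer counts whether or not it is active. That ambiguity is absent from your data.

1. Subtract the blanks, correct for recovery and express oligomer concentrations in monomer equivalents. Convert the fibril curves to fibril mass M, and obtain free monomer m by mass balance.

2. Find each reaction's half-time, and compare treated and untreated samples at their own half-times. A comparison at one clock time would confuse delay with reduced production.

3. Fit the untreated oligomer concentrations O globally to dO/dt = k₁m^p + k₂m^q·M − k₃O. The terms describe primary formation, secondary formation and loss, with reaction orders p and q. Share the parameters across all four concentrations.

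4. Fit the treated series using its own m and M curves, allowing only k₂ to change. Inspect the residuals, and check that the reduction is compatible with the slowing of fibril formation.

5. Integrate the two production terms over the untreated reaction. With P = ∫k₁m^p dt and S = ∫k₂m^q·M dt, the secondary share is S/(P + S). Use this in preference to the percentage drop in peak height, since inhibition may be partial and the peak also depends on loss.

6. Report the share at each starting concentration, with uncertainty from refitting independent replicates.

If the model fits, read the smaller peak as reduced secondary production. Some remaining oligomer is expected from primary nucleation and any unblocked fibril surface. Your estimate applies to oligomers that survive the separation.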